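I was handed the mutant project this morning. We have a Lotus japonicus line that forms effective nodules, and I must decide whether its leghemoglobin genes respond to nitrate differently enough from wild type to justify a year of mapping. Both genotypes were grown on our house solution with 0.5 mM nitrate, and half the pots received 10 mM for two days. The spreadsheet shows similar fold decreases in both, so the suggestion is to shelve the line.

A quick verdict of "no difference" could throw away a real phenotype. Our house solution allows nodules to form, but that much nitrate can take away around half of a leghemoglobin transcript. If wild type was already repressed and the mutant ignores low doses, equal ratios would conceal unequal total responses. Above all, I need each genotype measured without nitrate.

I will inoculate both and grow them for four weeks on nitrogen-free Broughton and Dilworth medium. Their nodules work, so they can supply their own nitrogen. For the closing two days, I will split each genotype among no addition, 0.5 mM KNO₃, 10 mM KNO₃ and 10 mM KCl. Everything gets picked at the same age, or the developmental fall in Lb1 could pass for a genotype effect.

I want three separate assays, since Lb3 would swamp a combined one. The Lb1 and Lb2 coding regions are almost identical, so one Lb1 primer goes in the 3′ untranslated region and one Lb2 primer in the 5′ untranslated region. I will correct for efficiency and divide by the geometric mean of ubiquitin and eIF4A, once I know both are stable here.

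For every gene and genotype, I will calculate repression against 0 mM, along with f = 1 − (expression at 0.5 mM / expression at 0 mM). Apparent repression equals true repression times (1 − f), so different values of f would mean that a low-nitrate baseline skews the genotype comparison.

Before deciding, I will check that KCl changes little and that class 1 phytoglobin rises in wild type at 10 mM, which would argue against general RNA loss.

I cannot simply repair the spreadsheet, because weeks at 0.5 mM may differ from two days. An extra group fed that way throughout will tell me. My recommendation will rest on the new comparison and will concern transcripts only.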